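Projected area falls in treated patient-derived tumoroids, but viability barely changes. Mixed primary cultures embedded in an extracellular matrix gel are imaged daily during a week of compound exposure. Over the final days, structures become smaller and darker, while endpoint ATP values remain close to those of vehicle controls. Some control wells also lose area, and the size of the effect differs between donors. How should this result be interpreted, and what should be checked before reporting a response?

Don't report a response yet. Shrinkage with preserved ATP most likely reflects compaction, and shrinking controls suggest donor-dependent stromal contraction of the gel.

- Check gel outlines and z-stacks for contraction or focus drift. If gels shrink, stain for fibroblasts and check for collagen I, which they pull on. Repeat with stroma depleted or, if collagen is present, pilot 4 mg/mL Matrigel alone for the full week with each donor.
- Look for lumen collapse, which reduces area without killing cells.
- Test whether surviving stroma masks tumour killing, using EpCAM, cleaved caspase-3, EdU and nuclear counts.
- Confirm that ATP readings are linear and lysis is complete, using a 3D reagent, vigorous shaking and a staurosporine control.

Normalise to each well's baseline and each donor's vehicle. Report a response only if tumour cell number falls relative to vehicle, or death rises, dose-dependently. Otherwise, describe it as a morphological change.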